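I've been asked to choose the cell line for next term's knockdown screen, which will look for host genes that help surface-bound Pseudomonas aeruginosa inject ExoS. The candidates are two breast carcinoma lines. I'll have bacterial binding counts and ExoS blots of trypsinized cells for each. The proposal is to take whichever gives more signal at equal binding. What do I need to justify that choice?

I need internal and external bacteria counted separately, or I could end up screening for uptake genes. In rat MTC and MTLn3 cells, similar binding can accompany several-fold differences in both uptake and protected ExoS. Whether internal bacteria supply the extra protein is unsettled, and our lines need checking. I'll stain outside bacteria, then fix, permeabilize and stain all bacteria in another color. Unless both lines are essentially free of internal bacteria, with matching binding and viability, I'll report counts alongside "protected, cell-associated ExoS" and name neither line the better injection host.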